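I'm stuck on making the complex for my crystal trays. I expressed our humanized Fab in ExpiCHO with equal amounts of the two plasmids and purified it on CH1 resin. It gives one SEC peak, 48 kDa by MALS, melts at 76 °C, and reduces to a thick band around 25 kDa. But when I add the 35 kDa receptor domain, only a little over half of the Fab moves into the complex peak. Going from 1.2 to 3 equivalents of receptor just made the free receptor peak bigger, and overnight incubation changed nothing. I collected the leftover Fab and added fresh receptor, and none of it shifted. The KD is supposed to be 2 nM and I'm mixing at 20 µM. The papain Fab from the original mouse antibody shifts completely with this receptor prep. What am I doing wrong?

Your mixing is fine. Nearly half of the Fab prep appears unable to bind, and I'd consider these causes:

- My first guess is a homodimer of the heavy chain fragment, Fd. Unpaired heavy chains normally stay in the cell, but some humanized ones pair with themselves and are secreted. The dimer binds CH1 resin and mimics Fab by MALS, melting temperature and gel, but lacks the light chain's half of the binding site. Try 1:5 heavy to light plasmid. Light chain affinity resin should also clean up this batch.
- The binding site may be modified. Check the variable domains for an unpaired cysteine that could be capped, or an N-glycosylation site. Mutate the offending residue and recheck affinity.
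- Light chain dimer also mimics Fab and can be very stable. CH1 resin should remove it, so confirm which resin you used. If it is carrying over, wash longer.
- A miscleaved signal peptide could obstruct binding, in which case change the leader.

Run non-reduced intact and reduced mass spectrometry on the leftover Fab alongside the starting material. Twice the Fd or light chain sequence mass, less 2 Da per disulfide, identifies that dimer. An extra 119 Da that disappears on reduction means cysteinylation, added mass removed by PNGase F means glycan, and extra leader residues mean miscleavage. Recheck mass and binding after any fix.

You needn't wait to set trays. Mix about 0.7 equivalents of receptor per total Fab, collect the complex by SEC, avoiding the trailing edge, and concentrate to around 10 mg/mL. If the peaks overlap too much, try cleaning up the Fab first by cation exchange at pH 5 with a shallow salt gradient.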